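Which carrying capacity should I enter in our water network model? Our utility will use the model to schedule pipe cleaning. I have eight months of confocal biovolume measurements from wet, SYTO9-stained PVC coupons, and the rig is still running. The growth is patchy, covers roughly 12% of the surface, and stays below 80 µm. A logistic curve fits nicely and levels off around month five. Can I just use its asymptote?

Verify that plateau first. Even sparse biofilms contain clusters that may stain only externally, leaving biovolume flat while cells multiply severalfold. Your model would then underestimate capacity and predict saturation too early.

Look for hollow centers in XZ and YZ views of your largest clusters. For upcoming samplings, image half of each coupon and measure cell counts and intracellular ATP per area on the remainder. If these keep rising and clusters look hollow, discard the asymptote and model the counts. Capacity remains undetermined until they level off, so keep sampling.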